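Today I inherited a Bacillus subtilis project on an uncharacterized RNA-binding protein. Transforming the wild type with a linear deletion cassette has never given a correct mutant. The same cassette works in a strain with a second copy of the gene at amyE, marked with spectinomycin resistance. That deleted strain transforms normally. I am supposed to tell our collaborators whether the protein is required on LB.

Those failures could reflect poor recovery after transformation even if an established null grows well. I should try removing the remaining copy. I will transform the deleted strain with equal amounts of linearized, chloramphenicol-marked amyE vector, either empty or carrying the gene. I will select on LB with chloramphenicol alone, wait for small colonies, find spectinomycin-sensitive ones and verify gene loss by PCR and Southern blot. Comparable replacement yields would show dispensability and give me the null. Replacement by the gene-carrying version alone would support a requirement, which I would corroborate by depletion.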